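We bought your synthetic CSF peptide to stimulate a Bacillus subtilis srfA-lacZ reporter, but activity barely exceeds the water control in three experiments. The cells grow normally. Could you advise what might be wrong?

The first thing we would check is the dose. CSF stimulates srfA at roughly 1 to 10 nM but inhibits it at higher concentrations, so micromolar additions can give no induction while growth stays normal. Try threefold steps from 0.1 nM to 1 µM. Even at the optimum, expect only about two- to threefold stimulation.

Culture conditions are the next likeliest cause. Dense cultures already contain their own CSF, and peptides in rich media compete for uptake. Use a defined minimal medium such as S7, add CSF at an OD600 of about 0.1, and sample every 20 minutes for 80 minutes, normalising activity to cell density. A phrC mutant, which makes no CSF, usually gives a clearer response.

Your strain also needs the Opp (Spo0K) permease, RapC and working ComX, ComP and ComA signalling. Include filtered medium from a dense culture of its wild-type parent as a positive control. If that fails too, check the strain and the β-galactosidase assay.

If the control works but no CSF dose does, try freshly dissolved peptide, diluted in low-binding tubes, and confirm that the strain has intact opp and rapC, since ComX in the control can induce without them. Store single-use aliquots at −20 °C or below. Should that also fail, please send us the lot number and dose response so we can investigate the peptide.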